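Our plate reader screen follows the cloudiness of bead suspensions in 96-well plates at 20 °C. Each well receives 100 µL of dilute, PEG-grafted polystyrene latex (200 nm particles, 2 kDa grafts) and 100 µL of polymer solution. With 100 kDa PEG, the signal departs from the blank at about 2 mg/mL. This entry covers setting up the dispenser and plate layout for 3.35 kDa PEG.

1. Move the dose range up to bracket 80–100 mg/mL, which is 40–50 times the long-chain onset. Ordinary depletion scaling greatly underestimates the short PEG needed for these grafted beads, and would probably give a plate of unchanged wells. The factor already applies to mass concentration, so do not convert it again.
2. Load a 300 mg/mL stock. Dispensing halves its strength, so 200 mg/mL would barely reach onset.
3. Program final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Keep the bead concentration constant, because it also shifts the threshold.
4. Mix thoroughly, read promptly and inspect the well bottoms. Short chains cause rapid separation and settling, which can make optical readings misleading.
5. Keep the reader near 20 °C, since warming can alter flocculation.
6. Fill a second plate around the first positive dose, or extend upward if there is none. The factor is poorly established, and this measures your actual threshold.
7. Dilute material from a positive well below onset. Redispersion supports depletion as the cause.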